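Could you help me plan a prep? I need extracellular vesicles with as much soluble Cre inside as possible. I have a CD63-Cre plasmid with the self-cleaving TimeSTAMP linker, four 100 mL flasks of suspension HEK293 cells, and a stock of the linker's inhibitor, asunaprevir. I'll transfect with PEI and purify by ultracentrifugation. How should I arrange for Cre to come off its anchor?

Your cargo has to be attached while it's sorted and detached afterwards, which invites you to pause the cutting until packaging is over. Any such scheme stakes the whole yield on a reaction resuming outside the cell, under conditions where it may never work. Here the pause would be asunaprevir, and if cutting didn't resume you would spend four flasks on anchored Cre.

For this linker, it doesn't resume. Vesicles made in the drug contain barely any free Cre after purification, and days at 22 or 37 °C add none. Trapped inhibitor is one unproven explanation, though untreated vesicles stop cleaving too.

So leave asunaprevir out from transfection through purification. You'll still get free Cre, apparently because some fusion is sorted before it cuts itself. Give just one small culture 3 µM drug as an uncleaved reference. Harvest at about 48 hours, purify, and use or freeze straight away. Blot equal particle numbers and judge the batch by the 38 kDa band. If that's too faint, reclone with the Synechocystis DnaB mini-intein, using C1A and S155D, which loads more free Cre, and make a fresh batch.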